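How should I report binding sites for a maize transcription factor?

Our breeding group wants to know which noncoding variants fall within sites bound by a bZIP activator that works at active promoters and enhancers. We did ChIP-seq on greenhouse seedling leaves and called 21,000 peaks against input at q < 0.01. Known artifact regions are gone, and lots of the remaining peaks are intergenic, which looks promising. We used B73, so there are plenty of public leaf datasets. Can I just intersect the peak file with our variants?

Intersect it with a leaf accessibility map first. Your q-value describes enrichment over input, and does not predict how many sites would hold up in another assay. With an activator that occupies open DNA, calls in closed chromatin can make up a quarter of the list or more, and tend not to validate. They are concentrated away from promoters, among the intergenic peaks you find promising.

Find DNase-sensitive regions from B73 seedling leaves or closely similar tissue grown under comparable conditions. ATAC-seq will probably do too. Cut each peak down to its best 250 bp, and use only windows that directly overlap an open region for your variant search. Put the others in a separate file, since some will be real.

I can't say how large the gain is in maize, so test it. In two new ChIPs, do qPCR on 10 to 15 random sites apiece from the kept set, the excluded set and open regions with no peak. Count twofold over the mean of two negative regions, after input normalization, as bound. If excluded sites often pass, question the map or the filter. Skip this approach if your protein turns out to be a pioneer factor.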